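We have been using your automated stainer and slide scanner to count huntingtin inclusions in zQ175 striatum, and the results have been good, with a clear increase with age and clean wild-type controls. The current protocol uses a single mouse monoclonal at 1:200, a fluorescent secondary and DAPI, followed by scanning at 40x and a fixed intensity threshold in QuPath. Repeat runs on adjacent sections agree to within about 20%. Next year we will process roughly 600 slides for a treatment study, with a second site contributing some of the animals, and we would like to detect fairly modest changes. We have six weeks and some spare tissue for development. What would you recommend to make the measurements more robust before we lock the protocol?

I'd keep the assay and spend the six weeks finding and reducing that 20% variation. Start by rescanning the same slides, then compare adjacent sections stained within and between runs, which separates scanner, sampling and staining effects.

The biggest new risk is the second site. Agree on perfusion, post-fixation time, storage and section thickness, stain centrally, and pilot their tissue now. Balance treatment groups within each site and staining run, and include both factors in the analysis.

Titrate the antibody from about 1:100 to 1:800 and vary retrieval time, choosing conditions where small changes barely affect counts. Reserve single reagent lots, and put wild-type, low-burden and high-burden reference sections in every run with preset acceptance limits. If vessels stain, use an isotype-specific secondary or mouse-on-mouse block.

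One clone can miss inclusions or label only their rims, since epitope availability can differ between rim and core. How much this matters in zQ175 is uncertain, so co-stain spare sections, pairing a C-terminal exon 1 antibody with a proline-repeat one from another host (try several clones). If yours misses many, count inclusions positive in either channel.

Fixed thresholds turn brightness drift into count changes, so fix exposures, check a fluorescence standard and subtract local background. Validate against blinded manual counts, moving to a trained classifier only if it does better. Use a short z-stack if focus loses small inclusions.

Sample six to eight anatomically matched sections per animal, recording inclusion size as well as counts per nucleus, and power the study on between-animal variation. Repeat the co-stain on a subset of each group, since treatment could change accessibility. Reserve the final week for a blinded trial of the locked protocol.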